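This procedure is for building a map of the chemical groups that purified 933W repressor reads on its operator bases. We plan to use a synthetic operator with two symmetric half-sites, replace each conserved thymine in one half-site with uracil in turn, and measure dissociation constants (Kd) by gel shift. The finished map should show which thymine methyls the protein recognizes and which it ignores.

1. Measure each uracil duplex beside its parent. Only the C5 methyl differs, so clearly weaker binding shows that it matters.
2. Leave positions with little change unassigned. At one position in this operator, uracil barely weakens binding, yet makes its half-site extremely hypersensitive to DNase I when repressor binds. The same methyl, placed on cytosine there, tightens binding about fivefold or more.
3. At each unassigned position, measure Kd for C:G and 5-methyl-C:G duplexes side by side. Clearly tighter binding with the methyl exposes sensitivity that uracil missed. It does not prove contact, since methyls also influence stacking and DNA shape.
4. As a workable check for an altered complex, label the thymine, uracil and methylcytosine duplexes at one end of one strand. Digest each with DNase I, both free and with saturating repressor. Protection of the unchanged half-site confirms binding, and differences appearing only with protein indicate an altered complex.
5. Map methyl recognition as supported wherever either affinity comparison clearly favors the methyl, and enter the remaining positions as unresolved.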